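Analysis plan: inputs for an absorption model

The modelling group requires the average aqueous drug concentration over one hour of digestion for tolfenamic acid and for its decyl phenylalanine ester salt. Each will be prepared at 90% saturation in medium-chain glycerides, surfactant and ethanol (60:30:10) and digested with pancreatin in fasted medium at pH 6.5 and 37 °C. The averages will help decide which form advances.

Each average will include measurements at 5 and 15 minutes, in addition to those just before enzyme and at 60 minutes. Both forms leave the aqueous phase for dense oil and some precipitate within minutes in this vehicle. The salt largely returns by an hour, so a straight line between its end values would inflate its average. Any recovery of the free acid is smaller and the evidence for it is mixed, so each form will have its own curve.

Digestions will be replicated. Aliquots will receive lipase inhibitor immediately and be spun at 9,800 g for 15 minutes at 37 °C. The oil overlying the pellet will be excluded from the aqueous sample.

Using dilution-corrected concentrations, with C0 as the pre-enzyme value, the trapezoidal estimate for each run is:

Average = [2.5(C0 + C5) + 5(C5 + C15) + 22.5(C15 + C60)] / 60.

An early concentration clearly under both C0 and C60 will be flagged as a trough. The modellers will receive each average together with all four concentrations and the time of the lowest.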